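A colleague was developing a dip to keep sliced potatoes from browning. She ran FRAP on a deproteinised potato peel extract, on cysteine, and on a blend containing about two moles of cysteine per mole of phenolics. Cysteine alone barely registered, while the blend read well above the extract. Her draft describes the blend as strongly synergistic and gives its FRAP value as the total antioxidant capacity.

The synergy claim should come out. FRAP itself can report about twice the summed response at this thiol ratio, and almost five times with certain phenols, however weak the cysteine control looks.

She should remeasure by CUPRAC, combining 2 mL of diluted sample with 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, then reading at 450 nm after 30 minutes. Simple mixtures should add up within about 5%. Peel extract is less certain, so she should compare the blend with its separate components at matching concentrations.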